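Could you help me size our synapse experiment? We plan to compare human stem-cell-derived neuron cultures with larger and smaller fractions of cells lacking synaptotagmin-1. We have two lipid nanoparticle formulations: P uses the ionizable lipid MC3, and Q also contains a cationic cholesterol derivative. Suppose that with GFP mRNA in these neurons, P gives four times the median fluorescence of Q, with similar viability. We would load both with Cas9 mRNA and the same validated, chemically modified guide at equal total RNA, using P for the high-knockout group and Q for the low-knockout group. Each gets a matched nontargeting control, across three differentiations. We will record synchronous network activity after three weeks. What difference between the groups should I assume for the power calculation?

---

Your calculation needs two links, from GFP brightness to knockout fraction and from knockout fraction to network activity, so let me see whether either holds.

Fourfold higher median fluorescence could mean that P reaches more neurons. You would get the same result if both formulations reached nearly every neuron and P simply produced more protein in each. Knockout saturates once both alleles are disrupted, so those cultures could end up almost identically edited.

Is the direction at least safe? GFP requires one short message to be translated. Editing requires a much longer message and a small guide to be packaged and released, with the guide surviving until Cas9 appears. An added cationic lipid changes how tightly RNA is held, and it could reduce translation while improving guide retention or delivery. Chemical modification makes guide degradation less worrying, but does not equalize packaging or release. Q could therefore edit as well as P, or better. That is a risk rather than a prediction, but your reporter cannot exclude it.

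Unequal killing is unlikely given the similar viability, and the nontargeting controls should reveal direct lipid effects on firing. Neither tells you which group has more knockout cells. Similar activity in P and Q could thus mean either that networks tolerate the loss or that you never created different fractions.

The second link is also uncertain. Synaptotagmin-1 is known to support fast synchronous release, but network bursting may persist until many neurons lack it and then change abruptly. Even a known editing difference would not convert proportionally.

I am confident that no effect size, or even its sign, can safely be taken from these data. Before sizing the study, run a pilot with the actual Cas9 and guide cargo in both formulations at a few doses, recording activity and counting synaptotagmin-1-negative neurons at three weeks. Choose the high and low conditions from those counts. Then power for the smallest activity difference you would care about, treating differentiation as the replicate and accepting that three may be too few.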